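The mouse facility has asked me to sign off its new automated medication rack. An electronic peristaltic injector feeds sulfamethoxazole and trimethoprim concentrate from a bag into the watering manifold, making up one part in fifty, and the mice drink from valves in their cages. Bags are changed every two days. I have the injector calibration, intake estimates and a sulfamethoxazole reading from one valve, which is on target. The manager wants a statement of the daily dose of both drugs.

I must get trimethoprim measured alongside sulfamethoxazole in water drawn from the cage valves. The calibration only tells me what volume is injected, and the existing reading only speaks for one compound.

The bag holds fifty times drinking strength, so a poorly soluble ingredient could drop out there or in the tubing. On pumped farm lines, trimethoprim can fall to a few percent of target with the sulfonamide hardly affected. A uniform-looking bag wouldn't reassure me, nor would a cosolvent. I have no evidence for this rack or formulation, though, and it may do much better. The assays will tell me.

I'll sample the bag and the near and far valves before a change, about 1, 4, 8 and 12 hours after it, and through the second day. Then I'll divide every result by its target. Two low values early would suggest the manifold is filling. One drug staying low would mean selective loss, which the bag results will help locate. In that case I'll dilute the concentrate, raise the injection fraction and retest.

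My statement will give each drug's own valve concentration (mg/L) times intake (L/kg), summed over each day. Until then, I can't sign for a trimethoprim dose.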